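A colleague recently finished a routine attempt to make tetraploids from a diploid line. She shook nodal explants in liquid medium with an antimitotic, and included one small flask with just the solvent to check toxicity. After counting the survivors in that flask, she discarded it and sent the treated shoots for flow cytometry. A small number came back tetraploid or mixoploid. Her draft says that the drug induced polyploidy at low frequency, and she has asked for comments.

The word "induced" goes beyond these data, because the shoots that could have tested it were discarded. It is natural to assume that axillary shoots from a diploid line stay diploid unless drugged. However, shaking in liquid with solvent can be enough to yield tetraploids and mixoploids, possibly as often as a weak treatment does. The evidence is narrow, and stress is only a suggested cause, so the rate in her line has to be measured.

For now, the draft should read, "Polyploids were recovered after treatment, but the contribution of the drug was not determined." It should not say that the drug failed, either. If she only wants some stable tetraploids, she can use those she has. To make a claim about the drug, she should repeat the work as follows.

First, she should sample the untreated stock for mixoploidy. She should then set up several drug concentrations alongside a solvent-only group of the same genotype, with identical solvent content, agitation, timing and subcultures.

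That group must be as large as each treatment. Her small flask would have said little even if screened, because finding none in n shoots leaves a 95% upper bound of roughly 3/n. Excluding a 5% background requires about 60 shoots, plus spare explants to cover deaths.

Above all, the control shoots must go to the cytometer with the treated ones. She should take one shoot from each surviving explant and keep distinct totals for tetraploids, mixoploids and octoploids.

Next, she should express tetraploid yield per initial explant and per survivor, and report each treatment minus the control with a confidence interval. Fisher's exact test suits such small counts. Mortality needs the same comparison, as shaken cultures can die erratically without any drug.

Finally, she should look across concentrations. Yields that climb with dose, or level off well above the control, would justify saying that the drug induced doubling.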